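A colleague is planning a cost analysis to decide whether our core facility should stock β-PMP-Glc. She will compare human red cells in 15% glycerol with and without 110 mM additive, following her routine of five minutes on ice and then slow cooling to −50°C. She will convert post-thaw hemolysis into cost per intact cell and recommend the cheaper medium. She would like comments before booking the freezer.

The calculation is sensible, but the five minutes on ice would bias it against the purchase. Handled that way, the additive loses its benefit, and only around one cell in five survives. The glycerol control is barely affected and yields about one in three. Her spreadsheet would show the facility paying extra to recover fewer cells, and more replicates would not correct it.

She should move those five minutes to room temperature, where a wait of 5–10 minutes lets about one cell in two survive with the additive. Controls get the identical wait. Mixing times should be offset to give every tube equal exposure, with none left for half an hour, by which point survival has slipped again.

For each medium, she can then divide the full cost of a tube by the starting cell count multiplied by the intact fraction. With about half surviving against a third, the additive breaks even when its tubes cost roughly one and a half times as much. She should run the comparison with the timed warm incubation, and recommend stocking the compound if the ratio of recoveries exceeds the ratio of costs.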